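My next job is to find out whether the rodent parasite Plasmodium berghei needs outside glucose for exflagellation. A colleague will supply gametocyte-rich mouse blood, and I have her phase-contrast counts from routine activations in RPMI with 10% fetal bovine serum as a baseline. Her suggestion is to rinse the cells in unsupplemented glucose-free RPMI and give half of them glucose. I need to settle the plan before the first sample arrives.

I'm wary of that unsupplemented rinse. In P. falciparum, taking away all serum makes exflagellation unreliable even with abundant glucose, while 10% supplies enough sugar to mask the dependence. About 0.1% human serum solves both problems there, adding roughly 5 µM glucose against a half-maximal need near 100 µM. I have a different species and a different serum, so that is only my starting guess.

I'll try 10%, 2%, 0.5%, 0.1% and no serum, each with and without 2 g/L glucose, on at least three independent samples. One good serum-free run would say nothing about consistency. Each aliquot gets three rapid washes at 37°C in its own medium, serum included, to clear plasma glucose. I'll activate in the same medium with 100 µM xanthurenic acid, use our routine temperature and counting time, and score centres rather than rounded cells.

I want a serum level at which fed cells reliably match the 10% control and unfed cells form no centres. If exflagellation persists without added glucose, I'll check carryover before concluding that this species differs.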